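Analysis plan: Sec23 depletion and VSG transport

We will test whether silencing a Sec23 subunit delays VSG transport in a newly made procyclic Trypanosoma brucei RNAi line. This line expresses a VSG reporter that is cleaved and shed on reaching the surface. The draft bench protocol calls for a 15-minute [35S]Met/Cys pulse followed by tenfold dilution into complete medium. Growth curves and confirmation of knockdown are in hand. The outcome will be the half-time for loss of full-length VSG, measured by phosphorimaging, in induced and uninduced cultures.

**Validity of time zero.** The analysis requires that labeling stop when the chase starts. In some similar lines, incorporation outlasts dilution by up to 30 minutes. New signal then offsets early loss, and the denominator is too small. An additional 20% of label would delay the halfway point by roughly 25%. The evidence comes from a few related lines with little replication, so we will test ours first.

**Pilot and decision rule.** Induced and uninduced cells will be chased without drug and with cycloheximide at trial concentrations of 10–100 µg/mL final. We will sum full-length and released VSG at 0, 5, 10, 20 and 30 minutes. If the untreated sum rises in either condition, both will receive the lowest concentration that prevents the increase. If it is level in both, we will use dilution alone. We will not substitute peak normalization or removal of early samples, because VSG is already moving during that interval.

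**Main experiment.** Three biological replicates will be pulsed at 10⁸ cells/mL. Each will receive nine volumes of prewarmed complete medium, with any required drug added beforehand. The zero sample will be chilled immediately after mixing. We will sample at the pilot times and at 1, 2, 3 and 4 hours, immunoprecipitating both cells and medium.

**Acceptance.** The precursor must show no initial rise, and the fragment must accumulate as it declines. A growing total will indicate ongoing labeling. A shrinking total will prompt checks for degradation or poor recovery.

**Estimation.** We will fit the remaining full-length fraction to F(t) = exp(−kt) and report ln(2)/k with a 95% confidence interval. Values above four hours will be flagged as extrapolations.

**Interpretation.** The estimate combines ER exit, surface delivery and cleavage. Because translation arrest might affect these, we will compare later decay with and without drug and qualify any comparison with drug-free measurements.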